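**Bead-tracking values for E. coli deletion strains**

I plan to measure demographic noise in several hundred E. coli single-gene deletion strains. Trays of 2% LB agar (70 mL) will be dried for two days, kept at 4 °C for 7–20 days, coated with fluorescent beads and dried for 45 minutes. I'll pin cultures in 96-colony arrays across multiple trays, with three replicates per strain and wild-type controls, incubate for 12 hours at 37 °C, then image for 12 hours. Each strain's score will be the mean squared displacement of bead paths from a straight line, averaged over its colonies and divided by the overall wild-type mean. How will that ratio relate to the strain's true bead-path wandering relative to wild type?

The detail that matters is the division by the overall wild-type mean, when the colonies grow on different trays. Trays stored for 7 to 20 days will differ in water content, and drying adds further variation. Surface moisture and stiffness affect how cells slide, buckle and push beads, so all the colonies on a tray can shift together.

A pooled denominator leaves that shift in the score. Approximately, your ratio will equal the true ratio multiplied by the effect of that strain's trays relative to the average wild-type tray. For illustration, a strain identical to wild type would score 1.3 on a tray that raises wandering by 30%, and 0.8 on one that lowers it by 20%.

The actual shifts need measuring, but most single deletions will probably have modest effects, so even moderate tray differences could reorder strains and create false hits. Three replicates on one tray would agree with each other while sharing the same error. Using three trays reduces that error by only about 40%.

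The ratio will therefore mix strain and tray effects, although very large strain differences should survive. Scatter several wild-type colonies across every tray, divide each mutant colony's value by its own tray's wild-type mean, and place each strain's replicates on different trays in randomised positions. Alternatively, fit strain and tray together using log values. Then retest candidates beside wild type on fresh trays.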